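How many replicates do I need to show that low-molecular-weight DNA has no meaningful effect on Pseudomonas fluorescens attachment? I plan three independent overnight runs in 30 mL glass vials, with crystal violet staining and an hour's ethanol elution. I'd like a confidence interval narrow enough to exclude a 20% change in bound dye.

Best answer: First consider that you'll measure only the portion that comes off. If treatment alters that portion, replication just makes a biased estimate more precise. Cell migration assays suffer similarly when a drug makes cells drop off the membrane on which they're counted.

Your uncounted material is dye still on the glass. DNA-treated films can retain more of it after ethanol, so you could confidently declare equivalence despite a real increase.

Run a pilot in which every drained vial gets a second, one-hour elution with an equal volume of 10% acetic acid. Read both extracts at 570 nm, convert to dye mass using standards in each solvent, and add them. Choose your replicate number from the variation in those totals, and keep both elutions in the final experiment.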